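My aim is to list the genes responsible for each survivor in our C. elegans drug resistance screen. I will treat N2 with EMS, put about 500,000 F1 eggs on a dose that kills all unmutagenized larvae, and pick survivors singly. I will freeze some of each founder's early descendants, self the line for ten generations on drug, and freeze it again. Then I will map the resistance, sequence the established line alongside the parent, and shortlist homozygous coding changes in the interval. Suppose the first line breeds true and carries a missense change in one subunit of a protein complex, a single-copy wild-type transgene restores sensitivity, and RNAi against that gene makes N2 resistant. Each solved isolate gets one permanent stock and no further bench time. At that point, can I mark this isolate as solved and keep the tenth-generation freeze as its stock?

The evidence for this gene in the established line is strong. EMS leaves many linked passenger mutations, but a passenger would not explain rescue by the wild-type gene. A single-copy transgene makes an overexpression artifact unlikely, and RNAi independently shows that reduced function gives resistance. I am satisfied about why the tenth generation survives.

My aim, though, is to explain the original survivor, and that animal was an F1. It received each new mutation through one gamete, so it was almost certainly heterozygous for this missense change. Everything I have tested concerns homozygotes or knockdown. Could one mutant copy have saved a larva from a dose that kills all of N2? It could if the gene is haploinsufficient or the altered subunit poisons the complex. Rescue argues somewhat against a strong poison, and neither experiment establishes that half the normal dose is enough.

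If one copy is insufficient, the founder probably had help. Because the protein belongs to a complex, a heterozygous mutation in another subunit is a plausible source, with two partial defects together lowering activity enough to survive. During selfing, the missense allele could become homozygous and confer resistance alone. The drug would then stop selecting for the second mutation, which could drift away, or be actively purged if its homozygotes were sick or dead. Even if it lingered, my filter for homozygous changes within the interval would miss it.

That history would produce every result I have, while leaving my list one gene short. Keeping only the late freeze could also discard the sole remaining source of the missing allele. I cannot say that this is likelier than simple dominance, but one cross can separate them, and the loss would be permanent.

I will leave the isolate open, keep the early freeze, and test heterozygous progeny from a cross to N2 mothers under the screening conditions. If they survive well, I will mark it solved. If they die, I will sequence the early descendants for the founder's other mutation.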